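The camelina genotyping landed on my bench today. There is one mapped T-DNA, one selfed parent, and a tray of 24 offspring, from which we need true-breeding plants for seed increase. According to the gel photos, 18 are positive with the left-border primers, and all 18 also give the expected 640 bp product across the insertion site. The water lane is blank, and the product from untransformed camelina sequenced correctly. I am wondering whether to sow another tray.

I should sequence the 640 bp band from those carriers before sowing anything. Camelina is hexaploid, and once T-DNA interrupts both target copies, the primers may settle for an equally long homeolog. Untransformed DNA cannot expose this, because its intact target wins the competition.

I'll check the positions that distinguish the subgenomes. Homeolog bases mark a probable homozygote, which should lose the band with more selective primers. Target bases support hemizygosity. If all 18 match the target, when about six should be homozygous, I'll suspect an abnormal insertion and choose another event.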